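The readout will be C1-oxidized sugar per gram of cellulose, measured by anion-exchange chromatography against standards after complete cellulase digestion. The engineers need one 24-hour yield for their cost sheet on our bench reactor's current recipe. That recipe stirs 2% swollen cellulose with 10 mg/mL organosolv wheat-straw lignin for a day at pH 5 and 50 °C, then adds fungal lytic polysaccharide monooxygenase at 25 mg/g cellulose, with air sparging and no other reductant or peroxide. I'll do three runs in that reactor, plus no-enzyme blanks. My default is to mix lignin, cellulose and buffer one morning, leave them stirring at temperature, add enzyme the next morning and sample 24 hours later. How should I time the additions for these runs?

The quantity required is the 24-hour yield of the current recipe, so the timing should change only if the default would misrepresent that recipe.

Lignin is the first consideration. It supplies the electrons that reduce the enzyme's copper, but it can also react with oxygen to form hydrogen peroxide, the enzyme's co-substrate. A day of stirring at 50 °C may therefore build up peroxide, release soluble phenolics and consume some reducing groups. Enzyme added afterward could show an early burst of activity, suffer oxidative damage, or both, so its yield could differ substantially from that of a freshly mixed reaction. However, the recipe includes the same day of stirring. Whatever happens during that day belongs in the costed number, and shortening it would measure a different process.

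The other components follow the same logic. Lignin can adsorb enzyme, swollen cellulose may change in accessibility while warm, and buffer can bind copper or carry trace metals. Sparging supplies oxygen but also exposes protein to bubble surfaces. These effects would complicate a transfer from small tubes to a reactor, but all three runs use the actual reactor and recipe, so they are represented as they should be.

Lignin-derived peroxide and trace metals might also oxidize some cellulose without enzyme, and soluble lignin products might contribute chromatographic background. No-enzyme blanks taken through the same schedule and digestion measure both contributions. The reaction may slow or stop before 24 hours, but that would matter only for estimating a rate, and the engineers need an endpoint.

That leaves the cellulase digestion, which releases the oxidized sugars but also provides extra incubation time. The sample carries monooxygenase and lignin into that step, so any surviving enzyme could keep oxidizing cellulose beyond the nominal endpoint. The no-enzyme blanks would not correct for this. The reaction therefore needs to end at sampling, which affects sample handling but none of the additions.

The default schedule stands. Mix lignin, cellulose and buffer one morning, stir for 24 hours at pH 5 and 50 °C, add enzyme the next morning with sparging as the recipe specifies, and sample 24 hours later. If the workup does not already stop the enzyme, heat-inactivate samples and blanks immediately, before digestion.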